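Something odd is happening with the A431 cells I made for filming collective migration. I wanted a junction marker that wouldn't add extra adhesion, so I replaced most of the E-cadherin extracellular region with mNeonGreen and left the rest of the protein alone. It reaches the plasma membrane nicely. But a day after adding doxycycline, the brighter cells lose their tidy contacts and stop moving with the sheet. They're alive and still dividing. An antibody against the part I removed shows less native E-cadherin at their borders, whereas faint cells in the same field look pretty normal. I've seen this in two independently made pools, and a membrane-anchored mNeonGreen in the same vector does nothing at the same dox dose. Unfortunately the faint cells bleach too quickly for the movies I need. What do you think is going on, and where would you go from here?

You have most likely built a dominant-negative cadherin. The fusion can't bind neighboring cells, but its intact tail competes for p120 and beta-catenin. Native E-cadherin deprived of p120 is internalized and degraded, which explains the depleted borders and why only bright cells drop out. Your two pools and membrane control argue strongly against insertion effects, dox or mNeonGreen itself.

I'd change the marker, choosing among these options:

1. Knock mNeonGreen into the C terminus of endogenous CDH1 with a short flexible linker. This is the best way to follow E-cadherin without adding adhesion, and A431 cells express plenty. Sort positive cells and compare junctions and sheet speed with the parentals.
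2. If you only need outlines for tracking, use your membrane-mNeonGreen cells, which you could film this week.
3. If you need bright overexpression, disable both adhesion and catenin binding. Starting from full-length E-cadherin, delete EC2 through EC4 and replace the tail with mNeonGreen, keeping the few charged residues after the transmembrane segment. The aim is passive sideways pairing with native cadherin. This is a design for Cdh2 in zebrafish neurons and may not transfer, so check that bright cells move normally and that it colocalizes and co-immunoprecipitates with full-length E-cadherin.
4. For a conventional junction marker without editing, express full-length E-cadherin with a C-terminal tag and sort for modest expression. Excess could add adhesion and stall cells, so check total E-cadherin by blot and confirm normal migration. Low-level tagged alpha-catenin is an alternative that adds no cadherin.

Lowering dox on the present construct is a poor solution, because signal and interference rise together. Mutating its catenin-binding sites should reduce the interference, but with so little ectodomain it may be little more than a membrane marker.

For a quick check, stain induced cells for p120 and native E-cadherin. You'd expect p120 to follow the fusion as native border signal falls. The stronger test is a tailless version, which should leave contacts intact at matched surface brightness. I wouldn't delay the replacement for either experiment.

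A knock-in may also be fairly dim, so tackle bleaching now. Use a spinning disk or sensitive widefield setup with a high-NA objective, 2 by 2 binning, hardware autofocus and three to five planes every five to ten minutes. Low-fluorescence medium lets you reduce excitation further, and a far-red H2B marker can carry the tracking between less frequent junction images.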